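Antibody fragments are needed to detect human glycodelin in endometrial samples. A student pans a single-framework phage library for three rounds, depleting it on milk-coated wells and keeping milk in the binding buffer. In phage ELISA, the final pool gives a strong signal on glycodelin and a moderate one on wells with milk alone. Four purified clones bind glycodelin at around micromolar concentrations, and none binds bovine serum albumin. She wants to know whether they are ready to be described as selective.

**Question 1. Which control matters most, and how would she find it?**

She needs purified bovine β-lactoglobulin. She finds it by listing the proteins in every blocker used and looking for relatives of the target by both fold and sequence. Glycodelin and β-lactoglobulin are both lipocalins. Depleting and panning in milk do not ensure that binders to milk proteins are gone, so a clone could bind this relative as tightly as glycodelin while passing the albumin test. She should also compare target and milk-only ELISA signals for every round. Her background may reflect cross-reactive clones, which makes the control more urgent.

**Question 2. How should she run the measurements?**

She should test β-lactoglobulin first, noting how it was prepared, and titrate each clone against it exactly as against glycodelin. Twofold steps from about 0.08 to 10 µM are a sensible start, extended downward if responses saturate. Albumin serves as an unrelated protein met during selection and needs only the top concentration. A spare slot can hold an unrelated protein of similar charge to glycodelin. Running the unselected parent scaffold against the whole panel shows whether binding was acquired.

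**Question 3. How should she interpret and act on the data?**

For each clone she calculates Kd(β-lactoglobulin)/Kd(glycodelin), using one assay orientation and fitting model. A ratio near one means no discrimination, and larger values favour glycodelin. Any Kd above the highest concentration tested is approximate. Oligomeric binders on dense surfaces give apparent affinities that may change with orientation.

Homologue binding, with unrelated proteins and the parent negative, suggests a shared epitope. Binding to unrelated proteins suggests stickiness. If selectivity is inadequate, she can change blocker, counter-select with purified β-lactoglobulin and measure again. The evidence that depletion can fail is too limited to say how often it does, so only her own measurements can clear these clones.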